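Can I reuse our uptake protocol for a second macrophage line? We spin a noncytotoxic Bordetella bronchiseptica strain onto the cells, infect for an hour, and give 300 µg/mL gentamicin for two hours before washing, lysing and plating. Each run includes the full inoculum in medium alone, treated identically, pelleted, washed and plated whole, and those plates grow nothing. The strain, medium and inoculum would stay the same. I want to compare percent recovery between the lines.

Keep your protocol, and calculate 100 × recovered colony-forming units / input colony-forming units for each line. Trouble arises when bacteria outside the cells outlast the antibiotic and swamp a tiny intracellular count. That is a particular risk with cytotoxic strains, which call for no spin and a half-hour exposure that may require around 1 mg/mL. Your blank plates show that two hours at your dose already clears the entire inoculum, so more drug would gain you nothing. Your noncytotoxic strain also gives you no reason to abandon centrifugation.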